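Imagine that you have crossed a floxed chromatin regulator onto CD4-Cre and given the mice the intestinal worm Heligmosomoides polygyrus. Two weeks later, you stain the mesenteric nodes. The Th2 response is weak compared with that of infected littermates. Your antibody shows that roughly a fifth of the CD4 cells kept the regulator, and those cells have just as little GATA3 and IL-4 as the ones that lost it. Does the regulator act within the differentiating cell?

You cannot tell yet. Ask who makes the IL-4 that drives these cells. Much of it comes from other responding T cells, and you have altered four fifths of them. The escapers may be perfectly capable and simply short of cytokine. So give both genotypes better company. Build chimeras from equal parts congenically marked wild-type and mutant marrow, making about 60% of T cells competent. Confirm that the wild-type cells respond, then compare donors within each mouse. If the mutants still lag, the requirement is intrinsic. If both fail, use less mutant marrow.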